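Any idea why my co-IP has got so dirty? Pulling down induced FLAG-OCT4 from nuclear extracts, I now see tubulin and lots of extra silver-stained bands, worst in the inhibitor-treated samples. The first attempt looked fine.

Most likely your nuclear extracts are carrying cytoplasm and debris from unhealthy cells, which would explain both the tubulin and why treated samples are worst. Blot saved inputs from the good and bad runs for tubulin and a nuclear marker. More tubulin in the recent inputs puts the problem before the IP.

In that case, check viability at harvest, rinse away floating cells, and shorten or lower the inhibitor treatment if many are dying. Keep the buffer at five or more pellet volumes, confirm lysis with trypan blue, and wash the nuclei twice before extracting.

If the inputs look alike, suspect aggregates or nonspecific binding, especially if you have started freezing extracts, using more beads or incubating longer. Spin at 16,000 g or more for 15 minutes just before adding beads, and after any thawing or salt dilution. Bind for two hours and wash four times in 150 to 250 mM NaCl with 0.1% NP-40. Benzonase with magnesium also helps, because OCT4 brings down bystanders on DNA.

For the next run, use fresh extracts at equal protein concentration and include uninduced cells with and without inhibitor. Bands in those lanes are background, while bands that need induction could be real partners. Move the beads to a clean tube at the last wash and elute with 3xFLAG peptide at about 150 µg/ml, which leaves much of the dirt behind.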